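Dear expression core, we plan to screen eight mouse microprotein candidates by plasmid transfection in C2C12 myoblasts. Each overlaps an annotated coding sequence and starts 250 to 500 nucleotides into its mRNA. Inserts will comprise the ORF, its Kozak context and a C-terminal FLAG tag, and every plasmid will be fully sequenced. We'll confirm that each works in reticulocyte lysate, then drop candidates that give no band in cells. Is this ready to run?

A frame error at the tag is the commonest fear with these inserts, and your sequencing takes care of it.

Our hesitation is that each candidate will be judged away from the sequence that normally precedes it. When recognition of a start draws on that wider region, removing it creates a failure that looks like a property of the candidate. You could discard real microproteins, and a good lysate result would encourage you to call them unstable.

Internal ORFs with only a Kozak context can be missed by scanning ribosomes in cells while translating well in a tube. Native upstream sequence can supply a boost that exceeds the repression from its AUGs. The boost is clear from transfected DNA, weaker from transfected mRNA, and reversed in extracts, so your lysate step can't vouch for the design. That picture comes from a single human gene and has no established mechanism. We can only suspect it in mouse cells, and several of your eight may be fine.

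Please change the rule for dropping candidates. Use the lysate products as size markers only. For each negative in cells, restore the whole native sequence from the transcript's 5′ end, with and without its upstream AUGs, leaving the 3′ end unchanged. Transfect these beside the short plasmid, measure mRNA as well as protein, and keep any candidate whose band depends on its own start codon.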